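Finding a rare sugar-binding protein is the purpose of the phage method I've been reading about. Phages displaying candidates are caught on sugar and regrown, round after round. Gains are small, perhaps through weak binding and slow growth, so a rare binder may need eight rounds where custom allows four.

I also read about putting genes into Impatiens buds with Agrobacterium. The standard two or three days together yield almost nothing, whereas six work well, and nobody knows why. I see no common mechanism, but both times a conventional allowance runs out before perfectly capable material delivers.

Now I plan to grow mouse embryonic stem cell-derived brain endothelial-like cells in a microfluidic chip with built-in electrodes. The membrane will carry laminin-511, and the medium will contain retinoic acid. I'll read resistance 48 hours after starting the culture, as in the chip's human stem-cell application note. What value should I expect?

My 48 hours is another inherited allowance, like the four rounds or the three days, and a tight layer is the outcome that may come too late for it. I expect a low value, which I could easily blame on the chip. On ordinary inserts these cells manage only about 140 Ω·cm² on day 3, and need a week to reach 350–400. Flow could change both the pace and the height, so I can't promise those numbers.

I'll renew the medium daily and log resistance through day 11 beside conventional inserts, judging the chip only once its trace flattens. Patience may not make up for the coating, though. On inserts, laminin-511 gives less than half the resistance of collagen IV/fibronectin, so I'll start with those proteins instead, at 80 and 20 µg/mL respectively.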